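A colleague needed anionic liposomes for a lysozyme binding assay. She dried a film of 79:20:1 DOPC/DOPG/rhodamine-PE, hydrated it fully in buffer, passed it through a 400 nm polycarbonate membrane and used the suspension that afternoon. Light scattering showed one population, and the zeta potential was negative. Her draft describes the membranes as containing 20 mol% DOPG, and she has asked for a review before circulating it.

The usual approach is to quote the ratio pipetted into the flask, and its flaw is that it assumes every lipid survives preparation equally well. That assumption fails when small vesicles are fused inside fluorinated-oil droplets with Krytox and Mg²⁺ and then released. DOPC and rhodamine-PE can be retained only about a third as well as DOPG, possibly because they pass into the oil. Such preparations need a starting mix calculated from measured retentions.

These liposomes, however, went straight from the extruder to the assay. They met no oil and needed no release step, and hydration and extrusion do not detectably shift the proportions of these lipids. A negative zeta potential is just what a membrane containing DOPG should give.

Her description can stand. She should report a nominal composition of 79:20:1, give the pore size and measured diameter, and state the buffer used for the zeta measurement. The next batch should follow the same recipe, since cutting the DOPG would simply leave her below the intended 20 mol%.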